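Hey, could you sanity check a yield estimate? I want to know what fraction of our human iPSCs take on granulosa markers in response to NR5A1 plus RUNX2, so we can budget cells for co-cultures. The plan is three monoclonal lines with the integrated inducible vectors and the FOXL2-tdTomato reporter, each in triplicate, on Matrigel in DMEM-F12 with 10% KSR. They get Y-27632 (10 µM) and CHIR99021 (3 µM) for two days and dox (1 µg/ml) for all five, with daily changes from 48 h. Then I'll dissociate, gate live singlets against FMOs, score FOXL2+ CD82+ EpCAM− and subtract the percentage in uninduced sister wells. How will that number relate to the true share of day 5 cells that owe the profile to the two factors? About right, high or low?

The induced percentage minus the uninduced one should give the share you want, since the sister wells capture whatever CHIR, the medium and spontaneous differentiation contribute. The one thing those wells lack is dox itself, so you would read high if the drug produced this profile independently of your vectors. That would require it to turn on both FOXL2 and CD82 and shut off EpCAM in a sizeable fraction of cells. Dox can affect mitochondrial translation and slow growth, but 1 µg/ml for five days is a routine exposure with no plausible route to specifying granulosa fate. Your number should be about right, so budget from each line's corrected fraction multiplied by its live day 5 yield.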